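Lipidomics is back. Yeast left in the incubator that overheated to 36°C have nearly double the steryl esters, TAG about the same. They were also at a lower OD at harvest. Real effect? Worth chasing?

It could well be real, and it's worth one controlled repeat. Growth at around 37°C raises steryl esters, at least in yeast that can't make TAG, so a rise in yours would be plausible, though not very novel. A less advanced culture would normally have less of both storage lipids, so the lower OD doesn't readily explain a rise in esters alone. Still, temperature and growth state are confounded, and flasks from one overheating amount to a single experiment.

1. Check the existing data first. Normalise to total phospholipid, because warm cells can differ in size and skew values per OD. See whether several ester species rose, and whether the samples were extracted in the same batch as the controls.
2. Split three independent starters between 30°C and 36°C, with a thermometer in a dummy flask. If the incubator log shows a brief spike, mimic that too.
3. Harvest at matched ODs in log phase, say 0.5 and 1, and again once each culture has plateaued.
4. Run TLC for steryl esters, TAG and free sterol before paying for more lipidomics. Higher esters with lower free sterol suggest redistribution, while a higher total suggests more synthesis.

If the difference disappears at matched growth stage, I'd drop it. If it holds near twofold and bears on your project, test are1Δ and are2Δ to find the enzyme responsible. Either way, keep the overheated samples out of your original comparison, since warmth also shifts phospholipid composition, acyl chain saturation and diacylglycerol.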